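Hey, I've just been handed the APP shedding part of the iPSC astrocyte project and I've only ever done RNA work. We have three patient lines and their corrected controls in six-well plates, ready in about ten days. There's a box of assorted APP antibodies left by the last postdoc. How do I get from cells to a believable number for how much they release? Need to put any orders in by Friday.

I'd measure soluble APP in conditioned medium by immunoassay. Order human sAPPα and sAPPβ ELISAs (or the MSD duplex if you have a reader), LDH and BCA kits, and protease inhibitors.

Rinse equally confluent wells and add 1 ml serum-free medium for 24 hours. Collect on ice with inhibitors, spin at 2,000 g for ten minutes and freeze aliquots at −80°C, testing LDH fresh to exclude leakage. Lyse the cells in RIPA and report ng released per mg cell protein.

Pilot dilutions on a spare well and include cell-free medium. Run each patient beside its corrected control, using triplicate wells and ideally three differentiations.

Check the box for a C-terminal antibody to blot lysates, which separates altered shedding from altered expression. Blotting concentrated medium with 6E10 is a cheaper, semiquantitative fallback for sAPPα.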